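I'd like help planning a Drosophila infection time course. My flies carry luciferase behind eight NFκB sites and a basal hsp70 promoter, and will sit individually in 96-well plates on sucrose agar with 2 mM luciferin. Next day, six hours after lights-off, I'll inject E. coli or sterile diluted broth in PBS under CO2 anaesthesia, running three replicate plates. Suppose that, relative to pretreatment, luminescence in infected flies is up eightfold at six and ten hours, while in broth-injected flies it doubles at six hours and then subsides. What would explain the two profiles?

I first ask what both groups share: a puncture, injected fluid, handling and CO2. Could anaesthesia and handling activate the reporter on their own? The basal hsp70 promoter should lack the heat-shock elements that make the full promoter stress-responsive, and flies recover from brief CO2 within minutes. Any residual effect might contribute to the doubling, but it would also appear in the controls, so it can't explain a sustained eightfold rise specific to infection.

I also wonder about luciferin intake, since feeding varies over the day and the six-hour reading falls around dawn. That could shift a small signal, but both groups share the schedule, and infected flies would need several times more substrate to mimic this difference. Infection is unlikely to increase feeding that much.

So I'd read the infected profile as sustained NFκB activation, mainly through the Imd pathway: E. coli's DAP-type peptidoglycan stimulates PGRP receptors, activating Relish for as long as the stimulus persists. The broth profile is most likely a small, transient response to sterile injury, perhaps helped by traces of microbial material in the broth, which fades as the wound seals. Infection therefore adds about fourfold over the injection control at six hours, and more by ten.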